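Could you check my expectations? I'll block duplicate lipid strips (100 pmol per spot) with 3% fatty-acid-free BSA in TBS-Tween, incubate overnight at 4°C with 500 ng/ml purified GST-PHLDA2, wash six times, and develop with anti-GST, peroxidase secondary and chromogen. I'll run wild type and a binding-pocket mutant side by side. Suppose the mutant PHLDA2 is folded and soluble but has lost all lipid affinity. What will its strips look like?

The mutant's duplicate strips should be essentially blank, with at most a faint, even background and no lipid spots standing out from the solvent blank. The wild-type strips should show coloured spots at the phosphoinositides that the PHLDA2 PH domain binds, probably several of them, since its specificity is fairly broad.

Colour develops only where the fusion protein stays on the membrane through the washes and captures anti-GST and the peroxidase secondary. A mutant with no lipid affinity has nothing to hold it at the spots, however well folded and soluble it is.

The mutant does still carry GST, so could the tag produce spots by itself? It would need to bind the lipids tightly enough to survive six washes, and GST has no appreciable affinity for phosphoinositides under these conditions. Your 500 ng/ml is only roughly 12 nM for a fusion of about 43 kDa, and the BSA and Tween suppress weak nonspecific sticking. GST dimerization can strengthen an existing interaction by pairing two binding domains, but pairing two inactive domains gives no binding. The tag is also identical in both proteins, so it cannot explain a difference between them.

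Develop all the strips together for the same time. Clear wild-type spots will confirm that the lipids and detection reagents work, and blank mutant strips beside them will mean that the binding depends on the pocket you mutated.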